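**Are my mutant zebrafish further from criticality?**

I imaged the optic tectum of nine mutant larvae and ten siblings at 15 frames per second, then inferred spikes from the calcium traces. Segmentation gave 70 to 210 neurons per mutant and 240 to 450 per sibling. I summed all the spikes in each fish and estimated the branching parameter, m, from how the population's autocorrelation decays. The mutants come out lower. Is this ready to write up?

**Best answer:** Imaging follows a fixed subset of neurons and pools their spikes into slow frames. That combination makes even multistep regression underestimate m, severely below roughly 100 neurons, so your mutants could look lower simply through having fewer cells.

For each fish, draw random subsets of several sizes, fit the lagged regression slopes to r_k = b·m^k, and plot m against count. Blind to genotype, choose one count on the plateau, provisionally 125 or more. Report and exclude fish below it, then compare per-fish averages over repeated draws. This precaution is unvalidated, so check other counts too.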